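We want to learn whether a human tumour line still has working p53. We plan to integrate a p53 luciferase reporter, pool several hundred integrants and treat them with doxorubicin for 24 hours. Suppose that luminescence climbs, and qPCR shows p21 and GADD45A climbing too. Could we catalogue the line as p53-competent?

Many would worry about an odd integration site, but pooling hundreds averages that out. My concern is that your confirmation rests on the same premise as your first test, so it cannot tell you when that premise fails. A neural network trained on summed signals from pure dyes can excel on more such sums and still misread real mixtures, probably because it relies on details that they don't reproduce.

Your premise is that only p53 turns these promoters on. Doxorubicin, though, also evicts histones, which probably releases stress promoters directly. You might therefore certify a line whose p53 is dead.

Intercalators of this kind can activate an integrated reporter without p53, and at least one does so for endogenous targets, so your result would show induction with p53 dependence untested. Other groups' findings are inconsistent, so check in this line. Make a matched p53 knockout, or express dominant-negative p53, and repeat both assays beside the parental cells. Add etoposide, which damages DNA without stripping histones. Catalogue the line as competent if etoposide induces a response that disappears when p53 is disabled.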